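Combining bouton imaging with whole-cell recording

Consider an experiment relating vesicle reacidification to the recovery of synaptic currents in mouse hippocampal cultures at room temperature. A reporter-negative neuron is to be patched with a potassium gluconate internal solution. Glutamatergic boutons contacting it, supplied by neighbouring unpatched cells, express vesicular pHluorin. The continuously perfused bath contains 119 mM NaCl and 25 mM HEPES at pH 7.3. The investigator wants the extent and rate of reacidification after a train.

Record in the standard bath and fit the fluorescence recovery in the usual way. A recycling vesicle captures the fluid outside its own terminal, and here that fluid is normal chloride saline, which permits full reacidification in 25 mM HEPES.

Extra controls become necessary when gluconate replaces chloride in the bath. With 20–25 mM HEPES present, glutamatergic vesicles then stop short of their resting pH. Recordings with gluconate in 5 mM HEPES and with methanesulfonate are needed to separate that plateau from the slowing due to low chloride. In the present design, gluconate is delivered to the interior of the postsynaptic cell. The imaged vesicles belong to other neurons, so the problem does not arise.

The procedure is as follows.

1. Establish the whole-cell recording with the bath flowing, and wait for the current and resting fluorescence to stabilise.
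2. Collect baseline images, stimulate the presynaptic axons and continue imaging until the signal is steady. Follow current recovery with test pulses in separate sweeps, so that they do not disturb the optical decay.
3. Subtract resting fluorescence from each glutamatergic bouton's trace, scale it to the value at the end of the train and fit the final level. It should lie close to baseline.
4. To distinguish acidification from retrieval, repeat the train and immediately apply saline at pH 5.25, buffered with 45 mM MES in place of HEPES. Do this after collecting the currents, because external acid affects ion channels.
5. Fit the decay of the fluorescence that escapes quenching, using an acid application without stimulation as the control. A time constant of roughly 5 seconds is normal.

The investigator should retain both the gluconate internal solution and the 25 mM HEPES bath, and compare the optical and electrical time courses directly.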